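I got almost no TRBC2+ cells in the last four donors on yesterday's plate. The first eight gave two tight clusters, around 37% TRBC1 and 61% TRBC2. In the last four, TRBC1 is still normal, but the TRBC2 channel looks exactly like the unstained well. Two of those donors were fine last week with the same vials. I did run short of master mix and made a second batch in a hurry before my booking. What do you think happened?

You most likely left the TRBC2 antibody out of the second master mix. Normal TRBC1 with a completely blank TRBC2 channel fits that, and the first eight donors show the vial works.

- Check that those four received the second batch. Their CD3+ cells should include roughly 60% negative for both TRBC1 and TRBC2.
- Restain one failed donor alongside a good one with fresh mix. If TRBC2 returns, repeat the other three.
- If only stained, unfixed cells remain, add the usual amount of TRBC2 antibody, incubate, wash and rerun.

If no cells remain, TRBC1-negative αβ T cells give a reasonable TRBC2 estimate for healthy, resting cells with two clean TRBC1 peaks. It doesn't always match dual staining, so check it in your first eight donors and label it as inferred. Next time, make 15–20% extra mix and tick off each antibody as it goes in.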